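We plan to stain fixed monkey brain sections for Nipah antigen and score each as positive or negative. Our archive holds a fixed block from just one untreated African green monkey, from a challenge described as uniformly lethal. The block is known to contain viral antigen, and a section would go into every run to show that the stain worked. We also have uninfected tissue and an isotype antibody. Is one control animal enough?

Yes, it is. A lone untreated monkey causes trouble when its death is used to credit a therapy with other animals' survival, because some African green monkeys survive Malaysia-strain Nipah without help. Your block estimates no death rate. It only has to show that the reagents detect antigen, and you already know it contains some.

Process a section alongside each batch, together with the uninfected tissue and the isotype control. Repeat any run in which the positive fails or the negatives stain. Go ahead with the block you have.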